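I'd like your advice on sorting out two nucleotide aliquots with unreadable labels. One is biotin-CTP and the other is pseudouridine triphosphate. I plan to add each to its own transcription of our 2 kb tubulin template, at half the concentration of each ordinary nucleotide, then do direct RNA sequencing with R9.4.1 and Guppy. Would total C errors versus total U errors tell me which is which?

Expect both products to gain mostly U errors, so add two unmodified transcriptions and analyze by position. Normalize each site's mismatch fraction to those controls, for example by subtracting. Relative to the lowest 100 sites, the highest 100 should favor C for biotin-CTP and U for pseudouridine. Ranking can go wrong with 2′-O-methylation, which you don't have, but it is also demonstrated on only one heavily substituted synthetic template. Relabel the tubes if you get one C and one U, with no similar enrichment between controls. Failing that, use mass spectrometry.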